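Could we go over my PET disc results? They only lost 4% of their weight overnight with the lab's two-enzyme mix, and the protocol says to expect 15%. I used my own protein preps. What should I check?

My first suspicion is that your preps contain less active enzyme than the protocol assumes. Total protein readings include contaminants and misfolded enzyme, so the nominal dose can mislead. The PET hydrolase matters most, since it drives the weight loss.

The quickest test is to run discs from one batch in triplicate with both your enzymes, both from a proven lab stock, and each of yours paired with its proven partner. Include a buffer blank.

- If only your preps underperform, check purity on a gel and compare activity on p-nitrophenyl butyrate, or MHET for an MHETase. Correct the dose, desalt into reaction buffer, or remake the weak prep.
- If everything is low, check the discs. Use the specified amorphous film, since crystalline or stretched PET digests far more slowly.
- If the discs are right, check the final pH and actual liquid temperature. Released acid can stall digestion, which stronger buffer or more volume will fix.

Without reference stocks, try one, two and four times your dose. Rising weight loss points to insufficient active enzyme.

If these checks find nothing and your second enzyme is an MHETase, recheck the ratio, since extra MHETase can slow early digestion. This may not hold for your pair, so test less and none with the PET hydrolase fixed.

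Wash and dry discs to constant weight before and after digestion, since 1 mg of residue on a 10 mg disc would nearly explain your gap. Keep the supernatants too, so HPLC can confirm the weighing.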